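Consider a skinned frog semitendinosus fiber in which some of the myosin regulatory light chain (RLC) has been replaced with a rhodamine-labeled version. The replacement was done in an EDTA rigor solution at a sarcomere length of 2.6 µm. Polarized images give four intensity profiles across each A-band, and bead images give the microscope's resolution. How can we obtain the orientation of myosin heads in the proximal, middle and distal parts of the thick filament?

Start with delivery of the probe. At exchange length L, thin filaments of length t stop L/2 − t from the M-line. Heads inside that distance are easier to reach, which apparently matters more than strain loosening RLC on attached heads. Label density ρ should thus peak in the proximal P-zone. By the same argument, troponin C should favor the I-band.

Next, each probe lies at an angle θ to the filament. The four polarized intensities yield P2 = (3⟨cos²θ⟩ − 1)/2, which is independent of probe number.

Finally, the microscope convolves (⊗) the emitted light with its point spread function (PSF). Total intensity is proportional to PSF ⊗ ρ, and the orientation-weighted signal to PSF ⊗ (ρ·P2). Division gives:

observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

Brightness alone therefore cannot reveal conformation. Fit it for zonal ρ, starting with 10% nonspecific binding, and then fit zonal P2. Density cancels wherever it varies slowly.

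The labeling bias is not seen consistently across laboratories and may differ in frog. Repeat both fits with constant ρ to see whether the bias is present and affects orientation.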